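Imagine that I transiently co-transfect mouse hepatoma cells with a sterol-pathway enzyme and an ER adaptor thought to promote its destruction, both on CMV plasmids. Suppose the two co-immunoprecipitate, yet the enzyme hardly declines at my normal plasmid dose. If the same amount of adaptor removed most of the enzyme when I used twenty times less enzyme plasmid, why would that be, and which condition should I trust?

That pattern would mean that high expression was masking degradation. When substrate exceeds what a pathway can handle, a smaller share is removed, and binding can still be obvious. This happens with US11 and CMV-driven MHC class I in HeLa cells. The evidence there is qualitative and sets no threshold for your liver cells, so verify the pattern in your own system.

What runs short is unsettled. The cell's degradation machinery may be overwhelmed, or there may be too few adaptor molecules for the enzyme. Your result would not distinguish these, but making less enzyme addresses both.

Repeat with normal, one-fifth and one-twentieth enzyme doses, plus and minus fixed adaptor, using promoterless DNA to keep the total equal. Include an established target, and correct against an unrelated protein with the same tag. Follow with a pulse-chase, starting with a 30-minute label and chases of 0 and 45 minutes.

If the adaptor specifically accelerates turnover at low expression, conclude that the enzyme is sensitive, and use the lowest dose you can quantify well from then on.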